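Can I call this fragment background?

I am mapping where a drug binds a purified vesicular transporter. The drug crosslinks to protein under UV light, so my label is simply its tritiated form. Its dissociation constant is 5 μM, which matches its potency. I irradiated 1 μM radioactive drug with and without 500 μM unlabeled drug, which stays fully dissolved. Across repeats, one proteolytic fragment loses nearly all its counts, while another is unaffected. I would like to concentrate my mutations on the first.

Best answer: Rushing to treat the unaffected fragment as a hidden second site would waste mutants. Your ordinary reading is right.

Real sites can escape protection when a photoreactive analog binds more tightly than its weak parent, or fits alongside it. Your tracer and competitor, however, are the same compound. They have the same affinity everywhere, and even in a cavity holding two molecules, the unlabeled drug would compete for both positions.

With tracer concentration P, competitor concentration L and a shared dissociation constant K, the fraction of labeling left is (1 + P/K)/(1 + P/K + L/K). Taking your concentrations as free gives 1.2/101.2, or about 1%. Any site with an affinity near the drug's potency should lose almost all its counts. Unchanged counts reflect nonspecific or far weaker binding.

Subtract the signal obtained with competitor, and locate the attachment point within the protected fragment. Model the drug nearby, mutate the residues lining its pocket, and check both basal transport and drug sensitivity.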